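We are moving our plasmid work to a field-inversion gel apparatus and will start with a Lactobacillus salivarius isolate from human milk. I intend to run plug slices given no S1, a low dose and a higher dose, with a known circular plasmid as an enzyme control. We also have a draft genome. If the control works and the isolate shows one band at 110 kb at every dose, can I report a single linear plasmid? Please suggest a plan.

That result would support at least one plasmid of about 110 kb. A plasmid that enters the gel untreated can be joined by a similarly sized circle that S1 releases from the well, leaving one band at every dose. Your control shows only that S1 works. Nor does the steady position prove linearity, since some circles run at the same place with and without treatment.

1. List candidate replicons from the genome, paying most attention to unplaced contigs with replication genes. Test suspected circles by PCR outward from the contig ends, and sequence the junctions. Keep candidates whose lengths differ, because an apparently linear plasmid can assemble roughly a quarter below its gel size.

2. Make a Southern probe unique to each candidate and exclude cross-hybridization. A probe for one replication gene can miss an unrelated plasmid.

3. Run equal loads of untreated and S1-treated plug DNA beside lambda concatemers. Do not count by brightness. A stronger band may just be more of the same plasmid leaving the well, and an unchanged band can still hold two.

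4. Blot both lanes with every probe, keeping the wells on the gel for transfer. This is the step that exposes a hidden circle. If a signal moves from the well to another plasmid's band after S1, count both. If it marks the band in both lanes, count that replicon and take its shape from the next step.

5. Choose an enzyme that cuts the plasmid once, well away from any putative ends. Wash a 2 × 2 mm plug slice, equilibrate it in buffer, and digest it overnight with 20 units in 250 μl. Run and probe the digest. A circle gives one full-length fragment, whereas a linear plasmid gives two shorter ones, only one of which may hybridize.

Report a single linear plasmid if the assembly and blots both account for just one replicon and its digest gives the linear pattern.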